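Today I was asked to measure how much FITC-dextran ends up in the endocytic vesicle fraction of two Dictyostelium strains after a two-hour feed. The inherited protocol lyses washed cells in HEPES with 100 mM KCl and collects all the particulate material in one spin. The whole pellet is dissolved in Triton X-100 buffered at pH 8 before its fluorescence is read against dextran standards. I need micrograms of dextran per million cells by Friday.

This signal comes from dye released into pH 8 buffer, so it reflects the amount of dextran. Salt would concern me if I needed acidic vesicles: above roughly 25 mM monovalent ions they can clump and alkalinize, sometimes beyond rescue by ATP. Then I would use 210 mM sucrose with HEPES/Tris and check a salt series, since reports differ. Here detergent erases the gradient anyway, and any clumps land in the same pellet. I will keep the KCl, run the protocol as written, and normalize to cell number.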